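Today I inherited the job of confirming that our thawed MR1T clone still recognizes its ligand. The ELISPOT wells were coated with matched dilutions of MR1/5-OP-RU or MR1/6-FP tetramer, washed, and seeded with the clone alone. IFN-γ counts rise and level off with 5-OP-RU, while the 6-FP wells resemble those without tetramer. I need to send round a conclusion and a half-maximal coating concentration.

Is there any reason to distrust this control? MR1/6-FP can become stimulatory when high concentrations are supplied to dendritic cells, which take up the reagent. These wells contain only immobilized tetramer and the clone, so I am measuring direct recognition and that concern does not apply.

I'll accept the negative control, use the wells without tetramer as background, and fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with h as the slope. Then I'll report the EC50 and say that the clone still recognizes MR1/5-OP-RU specifically.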